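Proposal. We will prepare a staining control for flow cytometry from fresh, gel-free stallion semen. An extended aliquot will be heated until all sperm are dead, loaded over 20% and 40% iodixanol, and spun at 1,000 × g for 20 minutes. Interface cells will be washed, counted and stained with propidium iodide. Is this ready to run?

Review. You are treating the contents of a broad density window as one population. That misleads when unlike cells settle together and all are assumed to be the desired kind. With ordinary stallion semen, dead and DNA-fragmented sperm float on 40% beside healthy ones, which is why healthy cells are better selected by loading at 30% and harvesting the 20%/30% interface.

That confusion, however, needs both living and dead cells in the tube. Your heating step leaves only dead ones, and a propidium iodide control requires only that their membranes be permeable. A 30% layer would have no live population to separate. Run the two layers as written, then wash, count and stain the interface cells.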